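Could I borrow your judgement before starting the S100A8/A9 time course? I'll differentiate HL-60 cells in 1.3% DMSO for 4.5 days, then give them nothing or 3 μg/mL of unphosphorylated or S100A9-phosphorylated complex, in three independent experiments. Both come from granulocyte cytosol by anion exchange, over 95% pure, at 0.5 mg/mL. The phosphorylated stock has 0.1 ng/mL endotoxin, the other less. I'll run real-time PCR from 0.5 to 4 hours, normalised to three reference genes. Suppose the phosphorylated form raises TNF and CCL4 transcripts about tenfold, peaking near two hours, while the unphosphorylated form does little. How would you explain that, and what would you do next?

Let's follow the material from stock to final fold change. Taking 0.5 mg/mL down to 3 μg/mL is a roughly 170-fold dilution, so the endotoxin that travels with the phosphorylated protein ends up at about 0.6 pg/mL. It matters in principle because LPS induces these same transcripts on this timescale. But we would expect DMSO-differentiated HL-60 cells to need something like nanograms per millilitre for a strong response. Even if the protein masked some endotoxin or helped deliver it, that is a gap of roughly a thousandfold to bridge, so it is an unlikely explanation.

What else comes along? Anion exchange collects the two forms in different fractions, so their minor impurities may differ. Those amount to less than 150 ng/mL in the well, and we would need a potent stimulant confined to one fraction. That is possible, but less likely than activity in the main protein. Once in the medium, both complexes meet the same calcium, serum and plastic, and any phosphate loss would tend to shrink the difference.

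From there, we follow the RNA. Losses during extraction and reverse transcription are largely shared with the three reference genes, and tenfold is over three cycles, well beyond likely normalisation drift. A two-hour peak fits rapid transcription followed by decay of short-lived messages. What we leave unmeasured is the protein that the cells release.

We would therefore read this as phosphorylation of S100A9 making the complex an effective inflammatory stimulus, plausibly through TLR4 and NF-κB. Next we would measure secreted TNF and CCL4 by ELISA at around 4 to 12 hours, and test the receptor with TLR4 and RAGE blockade. Comparing phosphatase-treated with mock-treated complex, after removing the enzyme, would tie the activity directly to the phosphate.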